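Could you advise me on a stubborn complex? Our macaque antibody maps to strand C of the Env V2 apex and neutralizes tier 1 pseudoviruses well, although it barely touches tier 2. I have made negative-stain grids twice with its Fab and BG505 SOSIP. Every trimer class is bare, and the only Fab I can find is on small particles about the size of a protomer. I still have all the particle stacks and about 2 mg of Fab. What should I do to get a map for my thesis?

Most people would add more Fab, then decide that it destroys trimers and reach for a more tightly closed construct. That could hide your epitope further. Your Fab may need occluded-open Env, whose protomers swing outward without separating while V1V2 continues to cover V3. Deleting the apex-stabilizing N156 glycan can make such complexes easy to see.

Your mapping and tier pattern already fit, so ask your neutralization core whether N156 loss improves potency. That is your best clue, and the gain can be around a hundredfold. Canonical apex broadly neutralizing antibodies usually need this glycan and would not be expected to benefit. Meanwhile, reconstruct your small particles and dock the result onto closed and occluded-open models. Look for collisions with adjacent protomers only in the closed one.

If those checks agree, order soluble N156Q trimer with N160 and the remaining stabilization intact. Test PGT145 binding before committing it to a column. PGT145 followed by size exclusion works for CH505 N156Q carrying a chimeric gp41, E64K and A316W. However, BG505 N156D binds PGT145 very poorly and gives more non-native particles, and that leaves the behavior of BG505 N156Q unsettled. If PGT145 binds weakly and 2G12 binds, consider 2G12 followed by size exclusion. Either way, see intact trimers by EM before spending any Fab.

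Try 36 µg of Fab with 10 µg of trimer in 100 µL at 22°C overnight. After dilution, fix for five minutes with 0.08% glutaraldehyde, then quench with Tris, concentrate and stain. Fit both models to the map, and check that your protomer reconstruction shares its footprint and approach angle.

Include parent plus Fab to isolate the glycan effect. Also image the mutant alone for spontaneous opening, since a bound map cannot tell you whether Fab caused it. The evidence is sparse, low in resolution and confounded by strain, so be ready to switch backgrounds and repeat the purification checks.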